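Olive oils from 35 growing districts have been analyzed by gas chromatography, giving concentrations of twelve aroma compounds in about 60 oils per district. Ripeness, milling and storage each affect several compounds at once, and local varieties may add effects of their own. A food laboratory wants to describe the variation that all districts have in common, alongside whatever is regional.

Suppose each oil's profile is a sum of Q influences plus noise. Of these, Q−s act identically everywhere, with loadings C, and s depend on the district's cluster k, with loadings Bₖ. For the nᵢ oils of district i, standardized within that district, this gives

Xᵢ = Fᵢ[C, Bₖ]ᵀ + Eᵢ, with FᵢᵀFᵢ = nᵢI.

The last condition assumes uncorrelated scores, including between common and regional influences.

A PCA of one district treats part of Eᵢ as structure. Two districts thus return different versions of the very same C, and rotating to maximal congruence often leaves them below .95. A value of .89 is quite compatible with exact sharing. We should instead build in a single C and ask how much the residual sum of squares, L, rises.

First fix Q, ideally from oil chemistry. If you rely on a scree plot, which tends to undercount, carry the runner-up along too. For a trial clustering, initialize C by pooled PCA and Bₖ from what remains in each cluster.

With loadings fixed, minimizing L is a Procrustes problem. Its solution is Fᵢ = √nᵢ·UVᵀ, using the singular value decomposition Xᵢ[C, Bₖ] = UDVᵀ. With scores fixed, it is a regression. Splitting Fᵢ into common columns Gᵢ and specific columns Hᵢ gives C = ΣXᵢᵀGᵢ/Σnᵢ over all districts and Bₖ = ΣXᵢᵀHᵢ/Σnᵢ over cluster k. Iterate to convergence, reassign districts wherever they fit best, and continue until membership is stable. Select the number of clusters by a scree test with s = Q. To guard against local minima, take the best of 26 starts, comprising that all-specific partition and 25 random ones.

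Now compute R(s) = 1 − L/Σ‖Xᵢ‖² for s = 0 to Q. Releasing a regional component recovers signal, while releasing a shared one recovers only noise. The curve should therefore flatten at the true s, located by maximizing [R(s)−R(s−1)]/[R(s+1)−R(s)]. Judge the endpoints by eye, and for Q under four use the first interpretable point on the plateau.

Finally, rotate the common and specific blocks separately and present C as the shared variation. Nearly alike regional influences can end up in C, so check agreement among starts and examine adjacent values of s.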